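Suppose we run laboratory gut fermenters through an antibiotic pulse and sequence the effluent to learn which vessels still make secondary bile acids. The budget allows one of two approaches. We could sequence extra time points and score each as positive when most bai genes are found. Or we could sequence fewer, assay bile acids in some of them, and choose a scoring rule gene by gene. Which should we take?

Take the second, for reasons that follow from how a detection arises.

A gene is scored when DNA fragments resemble a reference, which does not show that a whole pathway is working. Voting helps only if most genes go undetected when production is absent. Yet in stool from children with short bowel syndrome, baiA, baiB, baiCD, baiF and baiH remain detectable with almost no product. That gives a non-producer five votes out of eight. Fermenters may or may not behave alike, and extra time points cannot tell you.

Each gene must therefore be compared with assayed effluents, both producing and non-producing. If those five fail to discriminate, try baiE first. Since carriers differ in gene content, baiG and baiI can corroborate a call but cannot veto it.

Resemblance also depends on the references. A narrow set loses divergent carriers, while a permissive cutoff can admit baiE-like genes outside complete operons. So pair 80% identity with Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25.

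Pay for the assays, and score the vessels with the rule they support.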